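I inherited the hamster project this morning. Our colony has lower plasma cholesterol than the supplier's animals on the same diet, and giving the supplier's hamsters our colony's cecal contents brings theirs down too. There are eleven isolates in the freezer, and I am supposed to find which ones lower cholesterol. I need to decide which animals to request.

Supplier hamsters are tempting, but the transplant brought its own community. One isolate might need partners that they, like germ-free animals, lack. I'll request our own hamsters, abolish the trait with an antibiotic that spares some residents, withdraw it, and add isolates back singly. Untreated and antibiotic-only colony mates will mark full effect and baseline. The evidence is slim and comes from mice, and many antibiotics cause fatal gut disease in hamsters, so I'll first ask our vet about piloting a tolerable drug with lasting suppression.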